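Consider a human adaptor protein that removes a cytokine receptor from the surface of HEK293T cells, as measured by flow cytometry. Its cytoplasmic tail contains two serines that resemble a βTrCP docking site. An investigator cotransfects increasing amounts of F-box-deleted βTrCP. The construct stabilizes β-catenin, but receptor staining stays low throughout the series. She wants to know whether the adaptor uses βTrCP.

The question remains open. F-box-deleted βTrCP can protect one substrate yet fail, at every dose tested, to rescue another that needs the ligase. The β-catenin control validates the construct only for β-catenin. Evidence for such failures is narrow and their cause unsettled, so test the requirement genetically.

1. For each condition, divide surface staining without adaptor by staining with adaptor. One means no activity.
2. Try MLN4924 and dominant-negative Cullin1. Rescue by both implicates an SCF ligase.
3. Knock out βTrCP1 and βTrCP2 together, because they overlap in function. Sequence every allele, as these cells may carry three or more.
4. Stably restore each paralog separately. They need not be interchangeable: HIV-1 Vpu relies mainly on βTrCP2.
5. In every line, compare the wild-type adaptor with its serine mutant, including known dependent and insensitive targets.

If βTrCP is required, the ratio falls toward one in the knockout and recovers with the relevant paralog. The difference between wild type and mutant should likewise vanish and return, unless the mutation also disrupts binding to another partner.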